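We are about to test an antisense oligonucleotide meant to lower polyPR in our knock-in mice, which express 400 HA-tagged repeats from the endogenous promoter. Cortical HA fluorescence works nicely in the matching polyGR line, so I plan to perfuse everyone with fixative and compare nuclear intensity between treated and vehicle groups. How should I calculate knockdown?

Ordinarily one stains for HA and keeps anti-PR as a backup, but both may leave even untreated mice looking wild type. Neither polyGR staining nor nuclear signal from short, overexpressed polyPR predicts success. Evidence is limited, so check untreated animals first.

Freeze unfixed cortex. Measure transcripts by qRT-PCR between the shared upstream exon junction and HA. Extract protein by sonication in RIPA with 2% SDS, then confirm that PR sandwich immunoassay signal exceeds wild-type and polyGR controls. Within the assay's linear range, calculate fractional knockdown as 1 − (treated − wild type)/(vehicle − wild type).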